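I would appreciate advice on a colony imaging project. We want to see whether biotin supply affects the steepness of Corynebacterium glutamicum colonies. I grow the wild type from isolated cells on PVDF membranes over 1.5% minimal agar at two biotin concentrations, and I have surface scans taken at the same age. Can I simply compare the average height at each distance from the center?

Yes, go ahead with your wild type. Such averages become misleading when flagellated cells, such as motile E. coli, travel over the membrane and make irregular colonies. Stiff agar underneath does not prevent this, which is why those assays call for a fliC deletion. C. glutamicum is naturally nonmotile and has no flagella, so there is nothing to remove. Center each scan, check its outline as you normally would, and average the height by radius. Then compare the profiles and their slopes across independent cultures at the two biotin levels.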